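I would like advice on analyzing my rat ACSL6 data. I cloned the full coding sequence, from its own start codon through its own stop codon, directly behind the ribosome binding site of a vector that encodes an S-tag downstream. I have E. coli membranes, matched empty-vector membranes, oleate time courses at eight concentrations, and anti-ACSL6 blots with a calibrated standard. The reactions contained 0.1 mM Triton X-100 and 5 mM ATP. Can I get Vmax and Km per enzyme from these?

Yes, you can. The design that calls for caution is one in which translation continues into a C-terminal tag. That can lower ACSL6 activity about tenfold relative to N-terminal tagging, although experience varies between labs and anyone using such a fusion should check it against untagged enzyme. Your insert retains its stop codon, so the downstream S-tag is not translated. You have full-length, untagged protein, and the ordinary analysis applies without recloning.

1. Plot product against time at each oleate concentration. Take the slope from the early linear portion, using only points below 20% substrate conversion.
2. Do the same for the empty-vector membranes, scaled to an equal amount of membrane protein. This accounts for host activity and assay background.
3. Read the ACSL6 amount from your calibrated standard, staying within the linear range of the blot. Add the signal near 140 kDa to that near 70 kDa, since dimers can survive mild SDS treatment. Omitting them would inflate the activity per enzyme.
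4. At each concentration, calculate v = (sample rate − empty-vector rate) / ACSL6 amount in the reaction.
5. Fit v = Vmax × [oleate] / (Km + [oleate]) by nonlinear regression. Inspect the residuals, and confirm that your concentrations bracket Km and approach the plateau.
6. Report both parameters with their uncertainty, preferably from independent membrane preparations.

Your detergent is below its critical micellar concentration of about 0.3 mM, and your ATP lies within the usual 1–20 mM working range, so neither needs changing. State both concentrations and the isoform in your methods, and describe the results as apparent constants for untagged rat ACSL6 in E. coli membranes.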